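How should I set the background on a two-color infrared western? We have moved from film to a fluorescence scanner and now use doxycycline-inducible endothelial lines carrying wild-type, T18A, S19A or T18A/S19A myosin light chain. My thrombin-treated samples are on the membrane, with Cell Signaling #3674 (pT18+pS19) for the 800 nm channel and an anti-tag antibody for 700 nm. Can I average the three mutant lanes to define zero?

Signal in that channel arises from doubly phosphorylated wild type and also from S19A phosphorylated at T18 alone, which #3674 binds on membranes regardless of the detector. Averaging in S19A would therefore subtract real signal. Use T18A/S19A as your blank, and expect T18A to be negative too. The S19A intensity is unpredictable, so measure it, and confirm on a Phos-tag blot that it matches the one-phosphate position of tagged wild type. Apparent di-phospho specificity in native lysates or cell staining won't transfer automatically, so test each mutant in each assay.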